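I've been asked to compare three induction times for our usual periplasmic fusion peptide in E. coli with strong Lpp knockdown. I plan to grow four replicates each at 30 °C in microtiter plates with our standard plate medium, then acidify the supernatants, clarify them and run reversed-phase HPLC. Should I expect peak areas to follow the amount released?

I'm relying on one mild treatment to bring all the product into solution. Whenever some of a target is sealed inside something that survives extraction, that share goes uncounted.

This strain can do that to me. In stirred tanks with strong knockdown, acid treatment and HPLC can miss nearly all the peptide, probably because it sits in outer membrane vesicles. There I would need to dissolve whole supernatant in SDS and quantify it on a Tricine gel.

But that failure depends on the culture conditions, and mine are microtiter cultures, in which HPLC works for this strain and peptide. Lower magnesium and calcium may be why, though I don't need the explanation to proceed. I expect the areas to track release. I'll acidify, clarify, inject alongside purified standards and compare the three means as planned.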